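A plant physiologist would naturally assume that measuring flashes are harmless, since they add so little to the day's light. But in chilled, brightly lit Arabidopsis, measuring more than once an hour can depress photosynthesis and imitate cold damage. The evidence is thin, but possibly the flashes overload leaves that are slow to repair themselves.

Cell biologists place similar trust in an antibody that labels a secreted protein. It holds that cargo at the surface of endothelial cells, and together with an actin inhibitor greatly increases fusion between secretory granules, probably by delaying membrane recovery. Neither does much alone.

Thus a tool that seems innocent can matter greatly once a treatment is added. Please bear this in mind for bookings like the following.

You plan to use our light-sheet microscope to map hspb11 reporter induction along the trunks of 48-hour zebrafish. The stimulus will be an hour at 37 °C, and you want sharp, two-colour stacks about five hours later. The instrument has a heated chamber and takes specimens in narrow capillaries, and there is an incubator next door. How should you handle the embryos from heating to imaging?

Heating on the instrument would mean immobilising first, so that your restraint, like the flashes or the antibody, would overlap with the stimulus. Here the likely error is a blank map, suggesting that no muscle responds. With ordinary heating, standard tricaine (about 640 µM) during that hour abolishes induction, apparently because the reporter responds to the muscle hyperactivity that warmth provokes. We suspect the same in our chamber, and can't vouch for tight embedding either.

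Whereas flashes can be spaced out, anaesthesia should be removed from induction entirely. In a pilot, cross heat and no heat with tricaine and none, at 20–30 embryos per group. Only the drug-free pair should differ. For your maps, heat freely moving embryos in the incubator, return them to rearing temperature for 4–5 hours, and anaesthetise and mount them just before imaging.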